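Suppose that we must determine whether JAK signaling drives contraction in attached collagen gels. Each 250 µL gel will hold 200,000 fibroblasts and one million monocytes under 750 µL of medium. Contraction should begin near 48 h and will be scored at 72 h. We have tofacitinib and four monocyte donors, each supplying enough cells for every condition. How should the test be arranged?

Donor variation is manageable, because every comparison can be paired within a donor. The harder matter is the silent interval before the response. A pathway may contribute during only part of such an interval, so any single treatment time tests the schedule as much as the pathway.

The convenient choice here, dosing as the gels are first fed, would let them contract and wrongly acquit JAK. Tofacitinib at 1 µM is ineffective at 0 h but largely blocks contraction at 24 h, while TGF-β receptor blockade shows the opposite preference. This pattern is unexplained and only coarsely mapped, so addition time belongs in the design.

Set up vehicle, early and delayed arms in triplicate for each donor. Add 10 µL of 100 µM tofacitinib to the existing medium at 0 h or 24 h, matching vehicle at both times. Include 5 µM SB-505124 at 0 h as an inhibition control. Confirm that vehicle gels are still uncontracted at 24 h, and make the delayed arm the primary comparison.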